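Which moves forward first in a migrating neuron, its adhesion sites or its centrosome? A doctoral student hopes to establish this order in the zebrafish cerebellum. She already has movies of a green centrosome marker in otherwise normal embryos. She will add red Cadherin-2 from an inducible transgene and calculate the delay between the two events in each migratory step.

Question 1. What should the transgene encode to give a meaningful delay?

Answer. Use Cadherin-2 with EC2–EC4 removed and mCherry substituted for the tail. Leave the signal peptide, prodomain, EC1, EC5, membrane span and following charged residues intact. This molecule associates laterally with the neuron's own cadherin and is tolerated even in bright cells.

Question 2. Wouldn't retaining the tail make the timing more faithful?

Answer. It could abolish the steps she wants to time. A cadherin that binds catenins but cannot adhere has the layout of a dominant negative, and cells can look polarized while going nowhere. Overexpressing the complete protein can also arrest them. Any delay obtained from either construct might reflect that interference.

Question 3. What must she do before reporting an order?

Answer. Support for the design is modest, so she should check that strong expressers depart, form chains and travel like unlabeled neighbors. She should also confirm overlap and co-immunoprecipitation with separately tagged intact cadherin. She can then plot the front third's share of red fluorescence against time alongside centrosome position. The delay describes the reporter, and tagging the endogenous gene would better establish native timing.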